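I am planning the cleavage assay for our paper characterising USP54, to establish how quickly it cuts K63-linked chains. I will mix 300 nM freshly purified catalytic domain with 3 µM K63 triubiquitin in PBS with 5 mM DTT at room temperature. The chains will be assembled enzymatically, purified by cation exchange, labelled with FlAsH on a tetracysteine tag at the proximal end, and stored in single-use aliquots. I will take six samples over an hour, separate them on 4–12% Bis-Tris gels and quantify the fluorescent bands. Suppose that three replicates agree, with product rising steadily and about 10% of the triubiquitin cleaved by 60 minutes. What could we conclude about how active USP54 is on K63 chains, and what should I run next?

Cleavage of 10% of 3 µM substrate gives 0.3 µM product. Dividing by 0.3 µM enzyme gives about one cleavage per enzyme per hour. The obvious reading is that USP54 is very slow, but that requires this substrate and concentration to represent its capability.

Substrate exhaustion is excluded by the low conversion. Steadily rising product argues against a rapid burst followed by stalling, progressive inactivation or strong product inhibition. Fresh protein and DTT make catalytic cysteine oxidation unlikely, while single-use aliquots limit chain damage. Agreement between replicates, however, cannot reveal a limitation shared by every reaction.

Chain length could be such a limitation. Linkage-selective enzymes can need contacts beyond the two ubiquitins flanking the cut. Triubiquitin can supply one extra contact, but may offer only one productive register. If that register places the tagged proximal ubiquitin beside the cut, the tag or dye could hinder the very cleavage the enzyme prefers. Nothing stated shows that labelled and native chains behave alike.

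Concentration is also unresolved. At 3 µM, the enzyme could be far below saturation, already saturated, or even inhibited by nonproductive chain binding. A linear time course fits all three, so the measured rate cannot be called kcat.

The supported conclusion is that this catalytic domain cleaves labelled K63 triubiquitin at an apparent rate of about one per hour under these conditions. Its rate on K63 chains generally remains undetermined.

The next run should compare labelled triubiquitin with untagged K63 triubiquitin and tetraubiquitin, using one enzyme batch at 300 nM, substrate at 1, 3 and 10 µM, and a calibrated total-protein stain. Faster cleavage of untagged trimer would implicate the labelling, a further gain per linkage with tetramer would indicate length preference, and the concentration series would show any saturation or inhibition.

Faster cleavage in at least one of these conditions is expected with moderate confidence, although the cause cannot yet be assigned. The paper should not describe USP54 as intrinsically weak on the present result.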